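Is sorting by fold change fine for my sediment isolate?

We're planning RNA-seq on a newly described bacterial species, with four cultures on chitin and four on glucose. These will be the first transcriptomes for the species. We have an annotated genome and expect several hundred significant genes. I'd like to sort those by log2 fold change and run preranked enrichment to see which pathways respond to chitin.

Yes, go ahead. There is a circumstance in which I'd add a second ranking. In several bacteria, genes that vary a lot across conditions also show larger changes in a given comparison, and in Mycobacterium tuberculosis that steers enrichment toward habitually variable pathways. Where a diverse expression compendium exists for the species, you can test for that correlation and, if it's there, show results with and without the variability regressed out.

Your eight libraries will be the only ones for this organism, though. They cover two conditions, so a responding gene's spread across them would largely reflect the chitin response itself. Regressing on that would remove the signal you want. The adjustment also hasn't been shown to be more accurate even where it can be done.

Keep genes with adjusted P < 0.05, order them by signed log2 fold change, and run preranked enrichment, calling pathways at adjusted P < 0.1. Describe the ranking in your methods and report that single analysis.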